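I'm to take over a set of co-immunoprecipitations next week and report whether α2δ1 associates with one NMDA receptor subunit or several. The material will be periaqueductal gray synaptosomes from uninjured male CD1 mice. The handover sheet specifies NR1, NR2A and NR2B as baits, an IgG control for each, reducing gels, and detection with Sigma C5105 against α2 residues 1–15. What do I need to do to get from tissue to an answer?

Each band on these blots comes from two recognition steps. The bait antibody collects a receptor subunit with whatever is attached, and the blotting antibody then reveals α2δ1 in the eluate. My answer depends on that second antibody seeing the protein in all three precipitates.

That goes wrong in this tissue with the antibody to internal residues 527–576, which shows α2δ1 with NR2A and very little with NR1 or NR2B even though it is there. But my sheet specifies residues 1–15. That is the N-terminal antibody, which detects the protein with all three baits, so I can follow the sheet as written.

I'll start with roughly 800 µg of synaptosomal protein in 2 mL of buffer containing 50 mM Tris-HCl at pH 7.5, 50 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. Keeping everything at 4 °C, I'll give it two 10-second sonications and leave it to solubilize overnight.

Next I'll set aside some input, run the three precipitations with their IgG controls, and wash the beads. Ten minutes at 100 °C in reducing 2× Laemmli buffer will elute the proteins. They go onto 12% gels and then 0.2 µm PVDF, which I'll block and probe with C5105.

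Since reduction releases α2 from δ1, the band I want is near 150 kDa. I'll take an unsaturated exposure and compare each bait lane with its own IgG lane. Then I'll report every subunit whose band stands above that control as associated with α2δ1.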